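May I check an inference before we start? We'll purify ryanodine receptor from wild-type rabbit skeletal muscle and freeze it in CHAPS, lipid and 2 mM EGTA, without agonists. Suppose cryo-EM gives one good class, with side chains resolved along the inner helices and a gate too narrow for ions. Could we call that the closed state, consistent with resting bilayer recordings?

The usual doubt is whether the pore is sharp enough to judge, and resolved side chains would settle that.

Your inference does cross from a membrane into an excess of detergent, and a substance that plentiful can steer the protein it's supposed to preserve. Phosphate buffer, for example, slows the activation of certain copper enzymes. With your receptor, CHAPS preparations can favour opening, probably through the detergent, enough to make grids and resting bilayers disagree.

That reversal, though, needs a channel whose closed state is already weakened, as in a gain-of-function mutant. Yours is wild type, with calcium chelated and nothing added to activate it. Under those conditions it stays closed in CHAPS, as it does in bilayers, and a push towards opening couldn't explain a shut gate anyway.

So yes, take the ordinary reading. Keep your buffer, refine the class, measure the gate radius, and report it as the closed, agonist-free receptor.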